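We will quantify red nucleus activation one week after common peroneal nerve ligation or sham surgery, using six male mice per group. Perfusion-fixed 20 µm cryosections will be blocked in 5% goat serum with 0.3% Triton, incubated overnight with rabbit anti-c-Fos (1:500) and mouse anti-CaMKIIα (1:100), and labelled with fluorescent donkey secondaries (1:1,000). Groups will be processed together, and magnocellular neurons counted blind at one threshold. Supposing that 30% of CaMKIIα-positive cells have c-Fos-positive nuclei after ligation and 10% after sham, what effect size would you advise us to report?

A magnocellular neuron in a ligated mouse experiences a week of altered sensory input and motor demand. Because c-Fos protein turns over within hours, the surgical burst has long since faded, and its nucleus reports mainly the last few hours of activity.

On the final day, that neuron also fires as the mouse is carried, handled and anaesthetised. Could this overwrite the state of interest? New c-Fos protein takes roughly 30 minutes to become appreciable and peaks at around 60 to 90 minutes, whereas anaesthesia and perfusion take only minutes. Fixation then holds the signal through sectioning and staining. Distortion would require prolonged disturbance or behavioural testing beforehand, and neither is described.

Once fixed, the cell meets an anti-mouse secondary that could also detect endogenous IgG. However, perfusion removes most of this, and the red nucleus lies behind the blood-brain barrier, far from the injury. Residual vascular staining is unlikely to be counted as large neuronal somata.

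The effect to report is an increase of 20 percentage points in c-Fos-positive CaMKIIα cells, from 10% to 30%, equivalent to a threefold proportion. Its 95% confidence interval should come from the six per-mouse percentages in each group. A standardised effect size would also require the between-mouse standard deviation.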